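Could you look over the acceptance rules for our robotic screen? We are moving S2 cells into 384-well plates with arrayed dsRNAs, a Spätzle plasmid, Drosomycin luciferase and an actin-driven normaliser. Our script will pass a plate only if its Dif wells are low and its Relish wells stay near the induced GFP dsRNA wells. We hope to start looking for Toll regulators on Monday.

A quick run of that script would label good plates as failures. In this assay, induction generally survives Dif knockdown but needs both Dorsal and Relish, even with upstream Imd components dispensable. Rewrite the rule so that MyD88 must block and Imd or Kenny must not.

Experience varies among labs, so spend Monday on a pilot covering MyD88, Dorsal, Relish, Dif, PGRP-LC, Imd, Tab2 and Kenny. Cotransfect the dsRNAs and plasmids, and read after roughly 48 hours. Set thresholds from 100 × R(knockdown) / R(induced GFP), where R is reporter over normaliser. Uninduced GFP wells supply the floor.

In parallel, confirm that the Imd-side dsRNAs suppress Attacin A reporter induction after four hours with heat-killed E. coli. Should they also lower the Spätzle response, look for stray Imd stimulation.

For hits that raise the signal, co-silence MyD88 or Imd to identify the required adaptor, without inferring gene order. Then test several target genes in infected and uninfected flies, remembering that adults mainly use Dif.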